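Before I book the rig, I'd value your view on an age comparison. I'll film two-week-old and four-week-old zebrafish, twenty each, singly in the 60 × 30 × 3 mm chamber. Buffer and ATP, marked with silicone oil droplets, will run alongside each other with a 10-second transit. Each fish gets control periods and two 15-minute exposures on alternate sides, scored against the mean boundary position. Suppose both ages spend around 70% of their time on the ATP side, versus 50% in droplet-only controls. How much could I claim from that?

I picture a fish in water moving at about 6 mm/s, given 60 mm in ten seconds. It swims in bursts, crosses the boundary and drags a little of one stream into the other. Does its position still tell me what it smells? In a chamber 3 mm deep, I estimate that the walls damp its wake in roughly a second, and the disturbed water leaves within ten. A four-week-old, roughly a centimetre long, stirs more than a two-week-old, but each stream is 15 mm wide, and swimming within one mostly stirs identical liquid. I therefore expect brief errors near the boundary. To invalidate the score, mixing would have to persist across much of the width. That would push occupancy towards 50%, so it would not explain a 70% preference that follows ATP when the sides swap. The droplets will also show how far the boundary strays in the older fish.

Over the following minutes, the fish might adapt to ATP or lose interest when no food appears. However, it keeps receiving fresh solution, visits buffer and gets control periods in which to recover. Any remaining habituation would weaken the preference, and the supposed result shows that plenty survives. Meanwhile, 50% with droplets alone tells me that the marker isn't drawing it across.

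I would book the rig. With that result, I would claim that both two-week-old and four-week-old fish prefer ATP at this concentration, by about 20 percentage points over control, equivalent to a preference index near 0.4, with no evident age difference. I would give the confidence interval on that difference, since twenty fish per age could miss a modest one. I would not extend the claim to equal olfactory sensitivity, which needs a concentration series.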